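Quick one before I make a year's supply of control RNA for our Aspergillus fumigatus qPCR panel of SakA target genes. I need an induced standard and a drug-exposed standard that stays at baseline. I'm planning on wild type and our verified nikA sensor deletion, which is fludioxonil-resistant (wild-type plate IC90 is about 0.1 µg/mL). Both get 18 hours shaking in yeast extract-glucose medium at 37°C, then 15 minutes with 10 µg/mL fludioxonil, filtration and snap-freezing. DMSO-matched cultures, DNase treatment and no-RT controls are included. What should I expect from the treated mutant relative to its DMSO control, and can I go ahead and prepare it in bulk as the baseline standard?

The mutant's resistance tells you that it grows on fludioxonil over days. A baseline standard needs a different property, namely that its SakA targets stay still during the first 15 minutes of exposure. The simple model links the two: fludioxonil acts through NikA, so removing NikA should leave the treated mutant looking like its DMSO control. But a strain can escape lethal, sustained signalling and still mount a brief stress response.

Your conditions leave room for that. The dose is about 100 times the wild-type plate IC90, and although plate and liquid exposures are not directly comparable, that is high enough to make secondary stresses plausible. A. fumigatus also has many other histidine kinases and other inputs to SakA, and some panel genes may respond to additional pathways. Verifying the deletion excludes none of this. I would therefore not count on a flat response. The treated mutant could show partial or even near wild-type induction while remaining fully resistant.

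The technical risks are better covered. DNase and no-RT controls address genomic DNA, and matched DMSO cultures account for solvent and for any response to filtration, provided harvest times are alike. Those cultures would also reveal induction in the mutant, but if they are only run alongside the bulk preparation, you would learn this after making a year's supply of unusable RNA.

Hold the bulk preparation and run one small pilot, with both strains given drug or DMSO in triplicate under exactly these conditions, measuring the whole panel. If wild type induces clearly and the treated mutant stays within your assay's tolerance of its DMSO control, at a level well below induced wild type, scale up as planned. If the mutant induces, drop it as the drug-exposed baseline and qualify a sakA deletion in the same way, since that removes the kinase on which the upstream inputs converge.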